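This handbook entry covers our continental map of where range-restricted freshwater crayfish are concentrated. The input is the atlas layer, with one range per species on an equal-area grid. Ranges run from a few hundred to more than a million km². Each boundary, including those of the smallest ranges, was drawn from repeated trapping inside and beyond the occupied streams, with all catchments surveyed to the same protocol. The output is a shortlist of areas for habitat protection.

1. Check how the smallest ranges were obtained. When many are buffers around one or two records, inverse-area weights make collecting sites look like hotspots, and a large constant must be added to each area. Our boundaries rest on surveyed presences and absences, so that problem does not arise.
2. Weight each species by plain 1/A, where A is its range area. Damping would flatten real differences among these crayfish.
3. Sum the weights per cell and shortlist the top 10% of the area. Retain small, isolated peaks, because they represent confirmed narrow endemics.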